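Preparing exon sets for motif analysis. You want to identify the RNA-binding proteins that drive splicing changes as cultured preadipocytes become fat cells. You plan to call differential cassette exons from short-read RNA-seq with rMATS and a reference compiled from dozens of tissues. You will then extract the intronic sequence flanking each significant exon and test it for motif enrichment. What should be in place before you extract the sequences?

Likely fault: The motif search assumes that each reported exon and its boundaries exist in your cells. rMATS generates candidates from the annotation, expressed or not, and unexpressed isoforms can greatly enlarge its significant list. The additions mix real events with absent structures, which may reach significance on reads belonging to expressed isoforms that share an exon or junction. Flanks taken from those structures would put irrelevant sequence into your test set.

Fixes that fall short: Lowering the P threshold leaves some false structures in place. Deleting every additional call, or cutting the reference back severely, sacrifices real events.

Diagnosis: A multi-tissue reference will not necessarily do much harm in a given culture, so measure its effect on yours.

1. Prepare a reduced annotation that retains any isoform expressed before or after differentiation.
2. Analyse one set of alignments twice in rMATS, with the full and reduced annotations.
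3. Pair the events by genomic coordinates and list the significant ones exclusive to the full run.
4. View roughly 20 of these. Require split reads for the junction into the exon, the junction out of it, and the junction that bypasses it. Reads on just one side do not establish the exon.

Repair: Where many fail, call events with EventPointer BAM. Surplus isoforms leave its call counts steady, and it produces fewer false calls than rMATS in that setting. Budget for a run about 30 times as long. If you must stay with rMATS, a reasonable but unproven alternative is to screen every event for split-read or long-read evidence of both paths. Merge the two stages when screening, so that exons switched fully on or off are kept.

Decision: If the exclusive calls are rare or well supported, extract flanks from the full rMATS list. If not, extract them from the EventPointer BAM calls or from events with both paths verified, and confirm by RT-PCR the exons on which your proposed regulator depends.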